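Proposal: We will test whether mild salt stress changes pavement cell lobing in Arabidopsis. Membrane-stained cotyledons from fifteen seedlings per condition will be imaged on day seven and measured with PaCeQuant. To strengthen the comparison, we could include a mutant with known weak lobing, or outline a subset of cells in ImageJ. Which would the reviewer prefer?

Review: Your measurements pass through a capture step, and capture that favours certain forms changes a mixture's composition. Magnetic beads, for example, can retain long DNA strands while short ones are poured away.

Here the cells that escape are probably the largest and most lobed. If salt increases lobing, you could lose the responding cells and report no effect.

I prefer the outlines. PaCeQuant can show reduced lobing clearly while missing an increase, so your mutant would prove sensitivity in only one direction. On coded images, trace all complete, in-focus cells along a diagonal, 60 to 100 per condition per replicate. Compare circularity and solidity by plant, and claim unchanged lobing only if this sample's confidence interval excludes a meaningful effect.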